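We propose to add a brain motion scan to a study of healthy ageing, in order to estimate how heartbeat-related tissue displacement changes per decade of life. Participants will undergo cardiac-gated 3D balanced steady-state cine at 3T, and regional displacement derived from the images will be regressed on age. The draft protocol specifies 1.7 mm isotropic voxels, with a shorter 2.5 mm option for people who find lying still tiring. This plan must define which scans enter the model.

Only scans acquired at 1.7 mm isotropic and processed with identical settings will enter the regression. Our analysis method, 3D q-aMRI, yields larger brain displacements with voxels coarser than about 1.8 mm, although one might expect averaging to reduce them. A common matrix and equal physical smoothing do not eliminate this increase. If older participants took the shorter option more often, the protocol could create an apparent rise with age or conceal a decline. We will therefore withdraw the 2.5 mm option and reserve time for the 1.7 mm scan at every visit.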